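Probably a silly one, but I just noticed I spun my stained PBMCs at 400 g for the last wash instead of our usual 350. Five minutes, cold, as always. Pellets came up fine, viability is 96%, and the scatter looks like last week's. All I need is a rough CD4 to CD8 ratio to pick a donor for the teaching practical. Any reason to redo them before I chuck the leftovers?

No, there's no reason to redo them. Five minutes at 400 g is a routine spin for PBMCs and won't change your CD4 to CD8 ratio, and your viability and scatter confirm that the cells are fine.

Gate on live CD3-positive singlets and read off the ratio. Most healthy donors fall somewhere around 1 to 3, and for teaching I'd pick one with two clear, well-populated clusters. Once the files are saved, chuck the leftovers.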